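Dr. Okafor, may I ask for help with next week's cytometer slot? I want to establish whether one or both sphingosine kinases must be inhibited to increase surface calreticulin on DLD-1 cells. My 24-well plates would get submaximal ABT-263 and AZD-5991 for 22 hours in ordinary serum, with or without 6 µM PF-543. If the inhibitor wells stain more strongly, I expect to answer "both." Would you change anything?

Yes, add 100 nM PF-543. Your 6 µM blocks SphK1 and SphK2 together, so it cannot show that both matter. With your cells and death drugs in delipidated serum, 100 nM boosts calreticulin by some 40%, probably via SphK1 only.

It is uncertain whether ordinary serum allows this, so run both sera side by side at matched, submaximal stimulation. Compare each with its own inhibitor-free wells. Then, in a serum where 100 nM works, knock down each kinase. Name the one whose depletion mimics PF-543 and largely removes its further effect.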